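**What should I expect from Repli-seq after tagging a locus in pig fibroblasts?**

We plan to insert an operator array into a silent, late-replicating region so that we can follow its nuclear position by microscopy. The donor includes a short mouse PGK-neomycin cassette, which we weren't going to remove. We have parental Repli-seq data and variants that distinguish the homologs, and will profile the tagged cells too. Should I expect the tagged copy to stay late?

It may stay late, but don't count on it. Along with the array, you are putting an active gene into a silent region.

In mouse embryonic stem cells, a short marker driven by mouse PGK or CAG can make such a region replicate earlier. The same cassette driven by human PGK produces no detectable advance. This difference is established just upstream of Ptn, and other loci or constructs may behave differently. For pig fibroblasts, treat it as a risk to check.

Comparing tagged cells with the parent will reveal a shift, but won't tell you whether the array or the marker needs changing. I would proceed as follows.

1. If the donor isn't finished, make the marker excisable. If it must stay, human PGK is a reasonable first try, though its neutrality in your cells is unknown. Check that selection works, since expression may be lower.
2. Keep the marker transcript short and give it a polyA signal. Human PGK also advances timing when it drives the 96-kb mouse Ptn gene, and no safe length limit is established.
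3. Make two independent clones with just the cassette, in the intended position and orientation. If you already have mouse PGK lines by then, test before rebuilding them.
4. Run early/late Repli-seq in replicate on these, the tagged clones and fresh parental cultures. Calculate log2(early/late) per homolog in 50-kb windows. Take edited minus unedited, and subtract the parental difference between those homologs.
5. Use multi-fraction Repli-seq as well if the region is very late and a slight advance would affect your imaging conclusions.

If the cassette alone shifts timing beyond replicate variation, try excision or another promoter and retest. Don't rely on an added terminator, because mouse PGK might act independently of readthrough. If the cassette causes no shift at the resolution you need, keep it and judge the array against that line.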